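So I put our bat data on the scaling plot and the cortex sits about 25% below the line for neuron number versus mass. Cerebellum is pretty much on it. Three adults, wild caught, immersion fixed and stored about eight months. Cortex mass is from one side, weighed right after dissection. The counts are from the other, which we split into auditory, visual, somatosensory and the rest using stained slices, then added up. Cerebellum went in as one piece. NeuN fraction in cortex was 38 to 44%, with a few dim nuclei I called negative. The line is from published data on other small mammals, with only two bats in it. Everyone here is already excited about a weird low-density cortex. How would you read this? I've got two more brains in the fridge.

My best bet is that the cortex lost nuclei in processing, so I'd hold off on calling it low density. It was sliced, stained and subdivided, while the cerebellum went in whole and landed on the line. Small losses from cutting, trimming and transfers probably add up, and finely divided cortex can come out a quarter or more low even with every visible piece collected and aliquots agreeing. Your mass comes from an intact side and reflects none of those losses. Staining and mounting can also make nuclei harder to release.

Next I'd suspect NeuN undercalling. Eight months in fixative can weaken staining, and the cerebellum is an imperfect control because its neuronal fraction is so high. Still, closing the gap would take a true fraction of about 51 to 59%, which is more than a few dim nuclei. Rescore with those positive, and plot total cells and non-neurons against mass. If both populations are about 25% low, that suggests loss or a mass mismatch. Normal totals with excess non-neurons suggest staining. Also check that your mass and counts use the same boundaries as the published data, particularly for white matter, hippocampus and piriform cortex.

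The line itself may also be a poor guide. Scaling differs among mammalian orders, and two bats cannot define it for yours. Check the 95% prediction interval, since 25% below may be ordinary species scatter.

Use one remaining brain to compare methods directly, since your four-way split may lose less than a finer one. Weigh both cortices, dissected to matching boundaries, homogenize one whole, and put the other through your slicing routine. Compare DAPI nuclei per mg of starting tissue, then stain aliquots with and without citrate antigen retrieval, alongside briefly fixed mouse cortex. Repeat on the last brain with sides swapped. If they are still in fixative, move them to PBS with azide now.

If the whole cortex gives substantially more nuclei, use whole counts for the scaling plot. Divide each intact total by that animal's regional sum and multiply its regional counts by this factor, which assumes equal proportional loss across regions and cell types. If the two factors are similar, apply their mean to your first three cortices, labelled as estimates alongside the raw counts. If both methods agree and retrieval changes little, the low density is probably real, and I'd confirm it by stereology on Nissl sections from another animal.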